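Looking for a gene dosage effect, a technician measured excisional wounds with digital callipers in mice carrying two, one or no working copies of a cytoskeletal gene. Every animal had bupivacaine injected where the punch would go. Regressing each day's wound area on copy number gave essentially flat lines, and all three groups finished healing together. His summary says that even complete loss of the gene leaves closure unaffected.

**Reviewer's comment**

A shared bupivacaine injection can flatten this slope. By delaying the faster healers for days, it can make genotypes look alike without moving the closing date. Withhold the conclusion until the slope has been measured without it.

Randomise all three genotypes to saline or drug in parallel, giving everyone vet-agreed alternative pain relief. Integrate each mouse's fraction of starting area across days 0–5, then compare the copy-number slopes between treatments. A flatter slope with slower wild types under bupivacaine points to masking. Results differ among laboratories, so this local check matters.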